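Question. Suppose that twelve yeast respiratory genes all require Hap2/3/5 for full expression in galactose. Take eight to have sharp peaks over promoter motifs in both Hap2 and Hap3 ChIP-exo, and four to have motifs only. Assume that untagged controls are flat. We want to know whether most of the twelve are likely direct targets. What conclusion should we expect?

Model answer. Nonspecific pull-down is the obvious worry, but the flat untagged controls answer it.

The two assays use one detection principle, so they may repeat each other's errors. Different tree-building methods can likewise agree on the wrong bacterial genus when all inherit one faulty alignment. ChIP of several Hap subunits can indeed miss the same occupied sites, and the four peakless genes may be bound.

To change our conclusion, however, those misses would have to decide the majority. Eight genes already combine dependence, a motif and a peak. Recovering missed sites could only raise that count, and every number from eight to twelve exceeds half. Use the ChIP results without further assays, and report that most of the genes, at least eight, are likely direct targets.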